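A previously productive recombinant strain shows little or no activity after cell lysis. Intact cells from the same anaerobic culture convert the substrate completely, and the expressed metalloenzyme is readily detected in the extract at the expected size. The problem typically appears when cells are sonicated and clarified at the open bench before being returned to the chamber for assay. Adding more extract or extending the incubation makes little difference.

The likeliest cause is oxygen damage to the metal cofactor during bench lysis. The intact cells show that active enzyme is made, and a damaged iron-sulfur cluster or other metal center leaves the band unchanged. Returning the extract to the chamber often won't reverse this.

1. Exclude oxygen throughout. Lyse in the chamber using anoxic buffer with 1 to 2 mM DTT, by sonication or with 1 mg/mL lysozyme, DNase and a mild detergent. Clarify in sealed O-ring tubes. Bring plastics in at least a day early because they release oxygen.
2. If anaerobic extract is also inactive, suspect a diluted electron donor or cosubstrate. For a reductive reaction, try 0.5 mM methyl viologen with 1 to 2 mM fresh dithionite, plus any SAM or ATP the enzyme family requires.
3. If activity disappears on clarification, a membrane partner may be in the pellet, so add it back. If only sonication kills it, use chemical lysis or shorter, chilled pulses.

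To distinguish these, lyse one pellet anaerobically and assay whole lysate, supernatant, and supernatant exposed to air for 30 minutes, each with and without the supplements. Include intact cells as the positive control.

If the enzyme has an iron-sulfur cluster, anaerobic reconstitution with ferrous iron, sulfide and DTT may rescue it. Otherwise, washed cell suspensions will serve for substrate testing.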